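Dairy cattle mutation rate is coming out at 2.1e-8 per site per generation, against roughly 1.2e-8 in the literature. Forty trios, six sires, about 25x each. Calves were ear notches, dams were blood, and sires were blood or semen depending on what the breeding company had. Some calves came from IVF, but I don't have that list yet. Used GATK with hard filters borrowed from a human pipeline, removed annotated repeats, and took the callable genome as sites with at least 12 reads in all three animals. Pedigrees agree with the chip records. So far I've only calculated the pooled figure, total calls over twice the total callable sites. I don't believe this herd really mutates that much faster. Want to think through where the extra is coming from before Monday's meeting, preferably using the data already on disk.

My best bet is false positives plus calf mosaicism, hidden by pooling. First I'll calculate rates and plot allele fractions per trio, grouped by sire and sire tissue. Then, likeliest first:

1. Artefacts or missed parental heterozygotes may be passing the human filters. I'll require GQ of at least 30, no parental alternate reads and absence from unrelated animals, then drop clustered calls and sites above twice median depth. Calls shared by many half-sibs suggest a missed sire allele, while sharing by a few could be real germline mosaicism.

2. Early embryonic or ear tissue mutations would give a shoulder below an allele fraction of about 0.3. I'll report those separately. IVF can raise early mutations in cattle, so I'll request the list now.

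3. A few poor or contaminated samples would appear as outlier trios. I'll check contamination in the BAMs, which matching chip pedigrees don't exclude. If an outlier's calls pile up in one region, I'll check the parents for loss of heterozygosity there and mask it if present. A deletion in a parent's blood cells can make inherited variants look new, though that's rare in humans and I'm unsure about cattle.

4. The numerator and denominator may use different masks. I'll intersect the calls with each trio's callable autosomal regions, with repeats removed from both, and do this early because it takes minutes.

For Monday, I'll bring per-trio rates before and after filtering, plus an IGV review of 50 random calls. If the excess survives, I'll call 2.1e-8 provisional and propose amplicon validation.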